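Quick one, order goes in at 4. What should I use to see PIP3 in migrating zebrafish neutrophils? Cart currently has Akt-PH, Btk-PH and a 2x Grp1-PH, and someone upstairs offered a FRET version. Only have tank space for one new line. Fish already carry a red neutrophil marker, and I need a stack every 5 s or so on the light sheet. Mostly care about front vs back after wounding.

Use Akt-PH with EGFP or mNeonGreen, under mpx or lyz. It's well established at the leading edge of zebrafish neutrophils, and one green channel suits 5 s stacks. It also binds PI(3,4)P2, which is fine for front versus back.

Btk-PH is the better choice if you must claim PIP3 specifically. Tandem Grp1 risks nuclear accumulation and buffering the lipid, while FRET costs signal and complicates the imaging.

If your red marker is cytosolic, divide green by red so that cell thickness doesn't masquerade as polarity. Acquire both simultaneously or alternate plane by plane, since movement between stacks creates a false front.

Before committing the tank, check the construct in injected embryos with a fin wound at 3 dpf, then choose modestly expressing founders whose neutrophils migrate at normal speed.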